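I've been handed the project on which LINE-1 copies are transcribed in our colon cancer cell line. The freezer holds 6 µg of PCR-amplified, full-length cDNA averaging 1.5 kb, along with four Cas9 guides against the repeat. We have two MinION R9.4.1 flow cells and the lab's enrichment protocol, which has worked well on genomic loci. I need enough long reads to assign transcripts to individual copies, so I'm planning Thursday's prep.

Before anything else, I must block the cDNA's 3′ ends. Our protocol only dephosphorylates, and the surviving hydroxyls apparently still join one adapter strand. Those adapters would ride through cleanup and tie up over half my pores without delivering inserts. Per microgram, I have twenty times the ends of 30 kb genomic DNA.

I'll incubate 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL transferase buffer for two hours at 37 °C. After 20 minutes at 75 °C, I'll bead-purify, dephosphorylate, heat-inactivate and cut with 10 pmol Cas9-guide complex.

Cas9 clings to one cut end, so I'll digest it with thermolabile protease, which should raise yield roughly fourfold. Once that is inactivated, I can dA-tail, ligate, and clean with 0.4× beads and Short Fragment Buffer.

The evidence is narrow, although it fits my target and flow cells. I'll watch the first 30 minutes, when adapter occupancy should be close to zero. If it persists, I'll suspect incomplete blocking.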